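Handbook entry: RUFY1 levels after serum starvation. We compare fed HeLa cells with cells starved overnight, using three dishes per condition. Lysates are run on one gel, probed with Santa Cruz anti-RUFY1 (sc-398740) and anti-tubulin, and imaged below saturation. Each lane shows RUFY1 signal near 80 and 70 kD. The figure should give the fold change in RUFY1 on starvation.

1. Box only the 80 kD band, which is the long isoform, Rabip4′. The 70 kD band matches the short isoform's size, but with this antibody in HeLa it survives RUFY1 knockdown and is non-specific. Adding it flattens changes: if it is constant and supplies half the control signal, a doubling reads as 1.5-fold.
2. Keep background boxes off the lower band too, or you will subtract too much. If the bands touch, rerun with a longer separation.
3. With bands bright on dark, calculate signal = area × (band mean − background mean).
4. Divide by tubulin to correct for loading, then by the mean fed ratio on that blot to obtain fold change.
5. Label the axis "long-isoform RUFY1", because a total requires an antibody validated for both isoforms.
6. Check each antibody lot against a knockdown targeting all isoforms. Evidence for this band assignment is limited to HeLa, and a little short isoform could underlie the lower band. Your boxed signal should fall sharply. If it does not, suspect incomplete depletion or non-specific signal inside the box.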